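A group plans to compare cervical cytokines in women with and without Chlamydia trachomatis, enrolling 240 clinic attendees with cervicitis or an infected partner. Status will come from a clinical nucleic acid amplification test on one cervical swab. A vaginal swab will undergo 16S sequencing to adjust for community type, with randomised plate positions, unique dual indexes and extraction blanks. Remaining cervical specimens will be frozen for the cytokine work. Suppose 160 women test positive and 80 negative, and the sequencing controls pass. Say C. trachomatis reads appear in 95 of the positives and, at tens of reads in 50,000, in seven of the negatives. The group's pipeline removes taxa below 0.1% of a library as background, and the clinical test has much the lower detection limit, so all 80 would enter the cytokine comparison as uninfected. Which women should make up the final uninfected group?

Tens of reads in 50,000 sit around or below the 0.1% cutoff, which is 50 reads, but that cutoff says nothing about where the reads came from. Chlamydia is usually a tiny part of the vaginal bacterial population even during infection. Sequencing missed it altogether in 65 of the 160 positives, so a faint signal is what I would expect from an infected woman.

Could the laboratory have put those reads there? Unique dual indexes make misassignment rare, the blanks passed, and this obligate intracellular organism is not a usual reagent contaminant. Leakage between wells remains possible, but a small transfer carries very little of a taxon that is scarce in its source. I doubt that it explains most of the seven.

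The clinical test's lower detection limit would be decisive if both assays had examined the same material. They examined different swabs. One cervical swab can collect too few infected cells, and a vaginal swab can pick up organisms shed from the urethra. Missed infections matter especially here, where two thirds of the women test positive. If the cervical swab catches 95% of infections, 160 positives imply about eight missed cases among the negatives. Sequencing at the observed detection rate of roughly 60% would find about five, or fewer if their loads are low. Seven is quite compatible with that.

Keeping them could therefore mean that about 9% of my reference group is infected, which would probably raise its inflammatory cytokines and shrink the difference under study. Removing them widens the standard error of the comparison by only about 3%. I cannot be sure of any individual, since DNA might also come from a partner or a clearing infection, so I would not relabel them as positive.

I would use the 73 women negative by both methods, judged on unfiltered reads, as the uninfected group, accepting that a few infections may remain. I would classify the seven as indeterminate before seeing any cytokine values and report a sensitivity analysis that restores them.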